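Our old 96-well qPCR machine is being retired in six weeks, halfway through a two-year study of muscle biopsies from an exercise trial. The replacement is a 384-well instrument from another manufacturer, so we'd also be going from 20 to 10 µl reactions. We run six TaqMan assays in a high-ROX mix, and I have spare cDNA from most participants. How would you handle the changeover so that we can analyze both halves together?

If cDNA allows, I'd rerun the whole first half on the new machine, and bridge now to cover anyone you can't repeat.

1. Check the new instrument's ROX requirement, as you may need your mix's low-ROX or ROX-free version.
2. Keep assay and cDNA concentrations unchanged at 10 µl, and confirm 90 to 110% efficiency with five-point dilution curves.
3. Before retirement, run about 30 samples spanning your expression range on both machines, with all six assays in triplicate.
4. Compare ΔCts on Bland-Altman plots, aiming for bias under 0.25 cycles, and correct consistent offsets per assay.
5. Put aliquoted, pooled cDNA on every plate as a calibrator.

Keep each participant's biopsies on one instrument so offsets largely cancel, include instrument in your model, and export the old raw data now.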